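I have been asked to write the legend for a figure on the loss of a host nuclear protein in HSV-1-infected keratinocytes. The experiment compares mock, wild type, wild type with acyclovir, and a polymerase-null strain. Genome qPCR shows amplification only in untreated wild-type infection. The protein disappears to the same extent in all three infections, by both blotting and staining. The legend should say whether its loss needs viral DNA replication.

The protein still disappears when genome amplification is verifiably blocked. Polymerase blocks are hard to interpret when they abolish a response, because they also reduce total viral RNA and either change could be responsible. That outcome would send me to an ICP4 mutant and spike-in measurements. Here the response survives, so whatever expression remains is enough, and there is no missing response to explain. I can use the existing controls and write, "Loss of the protein does not require viral DNA replication under these conditions."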